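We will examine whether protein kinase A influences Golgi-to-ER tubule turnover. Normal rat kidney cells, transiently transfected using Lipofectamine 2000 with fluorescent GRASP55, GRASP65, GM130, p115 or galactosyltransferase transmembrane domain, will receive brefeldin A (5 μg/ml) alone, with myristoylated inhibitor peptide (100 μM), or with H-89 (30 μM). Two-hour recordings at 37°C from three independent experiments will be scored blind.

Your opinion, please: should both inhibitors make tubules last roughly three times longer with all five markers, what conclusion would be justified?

Let's write down what the arms share. All have transfection, a tagged protein, brefeldin A and the same imaging, so the comparison turns on what the inhibitors add.

We might worry that overexpression creates or stabilizes tubules, since GRASPs, GM130 and p115 help tether membranes. That could change absolute lifetimes, but each construct is also present in its own brefeldin-only control. To create a threefold ratio, the artefact would have to interact with the inhibitors, and do so about equally for four tethering proteins and a galactosyltransferase membrane anchor with no tethering function. Brefeldin also produces tubules in untransfected cells. We can reasonably set this explanation aside.

What doesn't cancel is each inhibitor's side activity. H-89 at 30 μM inhibits several other kinases, and a myristoylated peptide at 100 μM could perturb membranes. Either result alone would leave us cautious. However, one compound competes with ATP and the other occupies the kinase's substrate site, and their chemistry is unrelated. Separate side effects would have to give the same direction and size of change across all five markers. Their shared target is the much likelier cause, and a scrambled myristoylated peptide would be a useful extra check.

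We should also ask what a lifetime measures. A tubule can persist because it keeps extending, detaches slowly or fuses slowly with its target. Those possibilities limit how finely we can assign the mechanism, but all amount to slower turnover.

We would be justified in concluding that protein kinase A activity promotes the normal turnover of brefeldin-induced Golgi-to-ER tubules, with inhibition prolonging them about threefold for both matrix proteins and a resident membrane marker. The result would not by itself identify the substrate, distinguish fission from fusion, or establish the same effect without brefeldin.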